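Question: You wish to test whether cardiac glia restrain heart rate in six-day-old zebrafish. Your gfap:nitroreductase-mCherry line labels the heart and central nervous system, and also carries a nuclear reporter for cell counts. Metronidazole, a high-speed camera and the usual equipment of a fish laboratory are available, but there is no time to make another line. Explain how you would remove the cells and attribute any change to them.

Model answer: Dimming might be mistaken for cell loss, but the nuclear reporter lets us count the cells. The harder problem is that the genetic label cannot distinguish wanted targets from bystanders. When susceptibility is shared, selectivity must come from exposure, and a site that receives a substance before it disperses can get much more than the rest.

Bathing would expose neural and cardiac glia together, so an effect of brain damage could be assigned to the heart. Blood from the caudal vein, however, reaches the heart first. Probably for that reason, injection there can deplete cardiac cells with no detectable retinal loss, even though the body-wide average is low and the drug can enter nervous tissue.

I would therefore inject metronidazole or vehicle into that vein during days 3 to 5, starting with about eight larvae per group and piloting for the lowest effective exposure. On day 6, I would record heart rate, quantify cardiac and retinal mCherry, and examine the brain, using more larvae to establish sparing. Finally, I would laser-ablate the same cardiac cells in separate larvae, with their own controls. A matching change in rate would argue against drug toxicity or brain damage.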